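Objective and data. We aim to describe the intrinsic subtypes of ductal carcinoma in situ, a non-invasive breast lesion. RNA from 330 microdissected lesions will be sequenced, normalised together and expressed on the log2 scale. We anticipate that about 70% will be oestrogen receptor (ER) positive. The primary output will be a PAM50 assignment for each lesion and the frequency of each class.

Rationale. In breast tumour RNA-seq, about 5% of PAM50 calls change between random centring subsets, even large ER-matched ones, because reference shifts flip nearly tied samples. Recentring on equally weighted subtype means substantially reduces this in large, representative breast cancer cohorts. For purely in situ lesions, we will assume the same dependence on the reference and recentre without presuming the size of the benefit.

Initial classification. Gene medians from 60 ER-positive and 40 ER-negative lesions, selected at random, will be subtracted from every profile. Each lesion will provisionally take the class of the centroid with the highest Spearman correlation.

Final classification. Original log2 values from all 330 lesions will be averaged by gene within each provisional class. The unweighted mean of these class means will form the new reference, with Normal-like excluded if scarce. We will subtract it from the original values and repeat the assignment.

Reporting. The reference will be deposited for use with identically quantified and normalised lesions. All assignments and class frequencies will come from the final classification, with near-ties identified by the gap between the two highest correlations.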